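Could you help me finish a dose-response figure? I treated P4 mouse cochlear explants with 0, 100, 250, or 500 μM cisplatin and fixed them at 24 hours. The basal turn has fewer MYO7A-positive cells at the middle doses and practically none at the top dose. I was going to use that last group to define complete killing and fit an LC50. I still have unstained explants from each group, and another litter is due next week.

Hold off on the fit, because your top dose may contain nearly all its hair cells. At 500 μM, MYO7A can almost vanish from intact cells, probably through blocked protein synthesis. Expect true loss to peak around 250 μM and then fall, which an ordinary sigmoid cannot describe.

Stain your spare explants with phalloidin and Hoechst alongside MYO7A and cleaved caspase-3. Take stacks from the stereocilia through the supporting cell nuclei at fixed settings, then rescan MYO7A at high gain.

The essential change is to accept any bundle or cuticular plate over an intact nucleus as a remaining hair cell, regardless of MYO7A. Record vacancies as lost, and fragmented or caspase-positive cells as dying, checking their layer in orthogonal views. Graph remaining cells per 100 μm of matched basal turn. Your 100 μM group should show real death.

With next week's litter, add a 24-hour washout. Staining should rebound while structural counts hold steady. That would not make 500 μM harmless, since supporting cells die and longer-term hair cell survival is unknown.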